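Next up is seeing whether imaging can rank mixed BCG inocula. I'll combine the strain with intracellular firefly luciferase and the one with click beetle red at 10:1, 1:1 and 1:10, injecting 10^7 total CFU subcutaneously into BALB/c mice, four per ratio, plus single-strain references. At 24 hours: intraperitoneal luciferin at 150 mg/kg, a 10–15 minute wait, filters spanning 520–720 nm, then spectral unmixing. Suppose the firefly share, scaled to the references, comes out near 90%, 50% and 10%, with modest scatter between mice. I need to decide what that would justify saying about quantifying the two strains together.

Let's put the inputs on the board first. Our mixtures contain 91%, 50% and 9% firefly cells, with about 900,000 CFU of the minority strain at each extreme. BCG takes roughly a day or longer to double, so the ratios have little time to drift, especially compared with the tenfold steps between groups.

Now we set the spectra side by side. Firefly emission shifts towards red at body temperature, and tissue preferentially absorbs its green portion, bringing it close to click beetle red at around 615 nm. That could make unmixing unstable. But our injections are shallow, and the references experience the same temperature and similar tissue. If the spectra were too alike, we would see wide scatter or shares that failed to track the inputs. Recovering 90%, 50% and 10% with modest scatter shows that enough difference survives here.

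Could substrate run out? A 20 g mouse receives 3 mg of luciferin, about 10 micromoles. Even at a rough, generous 10,000 molecules per bacterium per second, we consume only about 0.0001 micromoles in fifteen minutes. Competition between strains is therefore implausible. Entry into the bacteria may limit brightness, and the enzymes may differ in kinetics, but references imaged at the same delay largely absorb that. A remaining twofold bias would turn our 50% into 33% or 67%, which we don't see.

So we could say that reference-scaled spectral unmixing ranks these mixtures and recovers their approximate proportions from 10:1 to 1:10, at 10^7 total CFU under the skin at 24 hours. That is a sound demonstration of relative quantification of the two strains together. We should keep the claim to those conditions, since finer ratio differences, absolute CFU, lower burdens, deep organs and later times would each need their own calibration against strain-specific plating.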